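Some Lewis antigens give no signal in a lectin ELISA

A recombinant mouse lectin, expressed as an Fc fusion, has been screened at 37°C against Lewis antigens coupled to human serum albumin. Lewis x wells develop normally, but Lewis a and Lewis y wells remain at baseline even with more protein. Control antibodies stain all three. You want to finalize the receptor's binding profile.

Retest every candidate on polyacrylamide and albumin side by side, subtracting each glycan-free carrier's background. One presentation can miss a true ligand, and antibody staining does not establish that your lectin has access. Include incubations at 4°C and 37°C, and compare glycosyltransferase-transfected cells with empty-vector controls. Accept specific, repeatable binding on either carrier, naming the conditions. Declare binding undetectable only if all four combinations fail, controls work and the cells do not disagree. Evidence for carrier effects is limited and favors neither carrier generally, so let the paired test decide.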